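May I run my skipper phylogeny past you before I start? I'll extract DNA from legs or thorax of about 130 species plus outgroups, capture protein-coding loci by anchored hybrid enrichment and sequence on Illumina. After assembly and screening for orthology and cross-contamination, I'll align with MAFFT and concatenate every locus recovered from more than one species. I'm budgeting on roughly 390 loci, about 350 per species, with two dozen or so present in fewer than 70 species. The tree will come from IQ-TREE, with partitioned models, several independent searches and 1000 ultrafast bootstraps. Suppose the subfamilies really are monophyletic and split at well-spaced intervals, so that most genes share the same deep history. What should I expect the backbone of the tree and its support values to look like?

The information being measured is the order of bases in each DNA molecule, which survives handling well. During drying and storage, DNA in a leg or thorax is cut into shorter pieces and suffers some base damage, but library preparation needs short fragments anyway. During hybridisation and washing, a fragment stays on its probe if it is long and similar enough, and is otherwise lost. Poor specimens and divergent loci therefore mainly yield gaps, while the sequence recovered still records the same ancestry.

Those gaps could distort the backbone if whole subfamilies shared few loci, or if some species were represented by very little sequence. Here, 350 of 390 loci per species means about 90% occupancy, and two typical species must share at least 310 loci. The two dozen sparse loci make up only about 6% of the total. IQ-TREE treats absent sequence as unknown, so shared absence does not itself group species, and a locus found in only two or three contributes essentially nothing to the topology. Overturning a deep branch would require these few loci to outweigh more than 360 better-sampled ones, which is very unlikely.

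Concatenation can also give high support to a wrong branch when rapid successive splits leave genes with conflicting histories. That requires short internal branches and substantial discordance, whereas the supposition is of well-spaced splits and mostly concordant genes. The many loci should therefore reinforce the same signal.

The expected result is a fully resolved backbone, with each subfamily monophyletic and the subfamilies branching in their true order. Ultrafast bootstrap support should be at or near 100 for the subfamilies and the nodes connecting them, and independent searches should recover the same backbone. Any weaker values should fall mainly on short branches within subfamilies. Removing the sparse loci should change almost nothing, so they can stay in.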